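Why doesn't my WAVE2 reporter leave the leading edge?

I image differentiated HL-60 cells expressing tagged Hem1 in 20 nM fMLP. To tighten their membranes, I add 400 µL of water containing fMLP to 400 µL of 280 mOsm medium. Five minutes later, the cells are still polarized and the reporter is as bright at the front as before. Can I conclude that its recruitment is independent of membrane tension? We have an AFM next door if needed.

Not yet, because you may not have raised tension. Your final osmolarity is 140 mOsm, which stimulated HL-60 cells can absorb without a detectable change in tether force. Their intact fronts point the same way. At 70 mOsm, expect tension to roughly double and polarity to collapse.

Run a dose series, adding water equal to the starting volume times (starting osmolarity/target − 1). For your wells, 400, 720 and 1,200 µL give 140, 100 and 70 mOsm. Maintain 20 nM fMLP.

After imaging, use the AFM on individual cells before and five minutes after dilution. Press a concanavalin A-coated tip down at 100 pN for 5–10 seconds, withdraw 10 µm, and wait for the rupture step, F. Keep only single tethers that break within 15 seconds. Apparent tension is F²/(8π²B), with bending rigidity B near 2.7 × 10⁻¹⁹ J.

Judge Hem1 at the gentlest dose that consistently increases F, and confirm by substrate stretching. Reports vary between labs, and small or brief rises at 140 mOsm remain possible, so check your own cells.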